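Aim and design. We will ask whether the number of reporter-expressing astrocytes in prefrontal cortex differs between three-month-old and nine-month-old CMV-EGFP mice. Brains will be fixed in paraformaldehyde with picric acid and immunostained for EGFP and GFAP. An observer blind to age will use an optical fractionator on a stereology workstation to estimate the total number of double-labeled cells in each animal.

Eligible material. Counts will come only from sections heated before primary incubation (80°C, 15 minutes, 0.1 M Tris, pH 8.0, 50 mM glycine). Prefrontal astrocytes in this line label weakly under routine conditions and much more strongly after heat. Unbiased sampling cannot recover cells that the stain misses, and bright neurons will not be accepted as evidence of adequate astrocyte detection.

Scoring. Transgene-negative tissue of each age will receive the same heat, antibodies and acquisition settings. Astrocytes exceeding their age-matched control will be counted, and the resulting per-animal totals will be compared between ages.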